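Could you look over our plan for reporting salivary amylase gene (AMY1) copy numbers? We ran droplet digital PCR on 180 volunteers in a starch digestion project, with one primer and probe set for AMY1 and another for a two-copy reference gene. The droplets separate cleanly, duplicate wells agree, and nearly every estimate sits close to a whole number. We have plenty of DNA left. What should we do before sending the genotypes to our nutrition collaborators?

Measure AMY1 at other sites first. Droplets count only the copies that amplify and give a signal. A variant under a primer can silence one copy, so a person with seven reads as a clean six in every well.

1. Run two more AMY1-specific assays with non-overlapping binding sites and different reference genes. Include your cleanest samples, since quality filters cannot see this error.
2. Subtract each new result from the original, keeping the sign. A subset consistently at −1 suggests dropout, so investigate before averaging.
3. Amplify those samples with primers outside the original sites, then clone and sequence. With seven copies, expect the variant in about one clone in seven, so pick several dozen. Check that variant clones fail in your assay while normal clones work.

Where independent assays agree, send the integer as confirmed. Otherwise, label it "Copies detected by one assay" and write, for example, "6 detected, 7 not excluded." Do not raise any call without evidence. Dropout frequency depends on the primers and population, so only your own comparison can establish it.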